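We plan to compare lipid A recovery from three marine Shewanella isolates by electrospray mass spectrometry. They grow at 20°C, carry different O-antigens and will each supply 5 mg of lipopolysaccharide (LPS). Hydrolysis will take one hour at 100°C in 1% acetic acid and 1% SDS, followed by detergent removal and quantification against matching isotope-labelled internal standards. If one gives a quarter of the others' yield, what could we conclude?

Ion suppression is the obvious worry, but the internal standards correct for it. They cannot correct for giving different materials a single treatment, which understates any whose working range lies elsewhere. A drug held in an acid-resistant polymer, for instance, can release well in standard test fluid and poorly at slightly lower pH, so one test says little about its range.

Here the low yield might mean that the lipid is still attached to its sugars. Concluding that this LPS contains less lipid A would be premature.

A hydrolysis that suits several strains can fail on their close relative, which may need fourfold acid, SDS and time. For Shewanella this is a suspicion to test. Silver-stain a gel of equal amounts of treated and untreated LPS from every isolate. Where the O-antigen ladder survives, try both reagents at 2%, then 4%, sampling hourly for four hours. Adopt the mildest treatment that clears it, and confirm the spectrum on an independent preparation hydrolysed in 1 M acetic acid.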